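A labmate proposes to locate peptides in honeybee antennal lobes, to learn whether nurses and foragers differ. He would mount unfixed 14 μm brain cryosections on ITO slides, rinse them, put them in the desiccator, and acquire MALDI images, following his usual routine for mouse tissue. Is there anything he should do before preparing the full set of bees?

Most people would start with the desiccator, and it may serve. It cracks rinsed, unfixed planarian sections, which look better after supercritical CO₂ drying, but that benefit is unmeasured and unconfirmed in bees.

He should rinse adjacent sections from a few brains and desiccate them with and without a longer isopropanol soak, taking photographs before and after. If either preserves the lobes and images well, he should keep it. If both crack, he should try supercritical drying from isopropanol, switching only if it reduces cracking without sacrificing peptide signal or localization.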